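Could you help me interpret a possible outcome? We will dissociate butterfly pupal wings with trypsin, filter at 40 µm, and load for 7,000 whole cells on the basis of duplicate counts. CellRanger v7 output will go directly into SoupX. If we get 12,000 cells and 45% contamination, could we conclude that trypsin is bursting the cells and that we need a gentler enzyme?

In that scenario, the software would have found 5,000 more cells than you expected, and your measure of contamination would rest on its list. Any estimate of background is vulnerable when blanks get in among the specimens, because a blank looks like a completely contaminated specimen.

Your blanks would be empty droplets accepted as cells. In fly pupal libraries, surplus low-UMI calls can inflate SoupX's estimate severalfold, probably for this reason. In butterfly wings that is only a suspicion, but you could end up abandoning a good digestion and subtracting real transcripts.

Test the cell calls before blaming trypsin. Plot a histogram of log UMIs per called barcode. If there is a separate low peak, rerun CellRanger with `--force-cells=8400`, about 20% above your target. Some of that peak should survive, so raise the number if it disappears. Then cut at this library's trough, removing the barcodes below it unless they have distinctive markers of their own. Recluster and rerun SoupX with the complete raw matrix. A large fall would implicate the calling, whereas an estimate that stays high across nearby caps would justify trying another enzyme.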